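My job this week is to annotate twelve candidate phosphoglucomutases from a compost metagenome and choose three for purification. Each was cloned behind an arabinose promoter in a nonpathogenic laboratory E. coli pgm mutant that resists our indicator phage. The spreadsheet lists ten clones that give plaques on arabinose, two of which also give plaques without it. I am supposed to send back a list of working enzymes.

A positive in this sheet arises whenever the host displays enough receptor, whether the insert or the medium made that possible. Arabinose can reverse a sugar-metabolism defect with no obvious bypass and no recovery of bulk polysaccharide, so I could end up purifying inactive proteins. Whether it does so in E. coli needs testing, and the two negative clones are poor controls because their inserts might harm the cells.

Before annotating, I will titer the phage on the wild type, the empty-vector mutant and every clone, with and without arabinose. I will divide each titer by the wild-type titer on the matching medium.

The empty-vector mutant on arabinose sets my baseline. If it remains resistant, the induced positives stand. If it is partly sensitive, only clones that clearly exceed it count. If it matches them, I need a non-sugar inducer system to judge them.

The two uninduced positives probably reflect promoter leakage. They count as complementing if the uninduced empty vector gives no plaques, and they would then be my first choices for purification.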